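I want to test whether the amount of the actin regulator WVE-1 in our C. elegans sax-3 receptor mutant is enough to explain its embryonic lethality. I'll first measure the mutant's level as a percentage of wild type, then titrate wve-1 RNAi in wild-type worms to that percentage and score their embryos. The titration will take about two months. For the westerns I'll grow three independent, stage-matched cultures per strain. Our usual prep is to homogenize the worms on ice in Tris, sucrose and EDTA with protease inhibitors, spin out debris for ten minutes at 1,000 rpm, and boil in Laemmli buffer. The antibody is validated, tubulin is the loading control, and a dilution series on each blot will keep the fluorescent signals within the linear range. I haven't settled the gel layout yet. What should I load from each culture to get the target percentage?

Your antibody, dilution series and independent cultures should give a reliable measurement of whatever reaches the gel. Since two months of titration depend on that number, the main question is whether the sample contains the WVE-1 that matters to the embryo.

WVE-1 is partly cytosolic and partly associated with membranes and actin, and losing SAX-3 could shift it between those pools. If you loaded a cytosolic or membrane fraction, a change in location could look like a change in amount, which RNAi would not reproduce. So is your usual supernatant really the whole sample, or is it already a fraction? The spin is gentle, but your buffer has no detergent, so nothing dissolves the membranes. Large sheets of membrane, attached cortex and pieces of tissue could all settle with the debris and take WVE-1 with them. If that share differs between strains, the percentage will be wrong. For example, with identical totals, losing a fifth from wild type and three fifths from the mutant would make the mutant read 50%. Tubulin need not sediment with WVE-1, so it cannot correct this, and three cultures would only repeat the bias.

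I can't say whether your mutant has such a shift, but avoiding the risk costs almost nothing. I would skip the spin and load total lysate from each culture, sonicated and boiled directly in Laemmli buffer. Since the lethality is embryonic, make it from stage-matched embryos collected before the mutants arrest. Take the target from WVE-1 relative to tubulin in those lanes, and prepare the RNAi series in the same way.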